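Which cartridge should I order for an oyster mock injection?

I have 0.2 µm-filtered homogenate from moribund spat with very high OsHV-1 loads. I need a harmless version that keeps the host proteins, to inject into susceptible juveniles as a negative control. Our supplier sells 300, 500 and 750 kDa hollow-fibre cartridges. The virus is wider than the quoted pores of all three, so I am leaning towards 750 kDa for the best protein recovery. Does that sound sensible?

Accepted answer: Start with 500 kDa. Ratings are nominal, and 750 kDa can let roughly 5% of OsHV-1 through, infectious particles included. With loads like yours, a twentyfold lower dose may kill just as many juveniles.

Evidence for 500 kDa is limited, so check your own permeate. Multiply its qPCR concentration by the injection volume to get the dose, then compare survival after injecting permeate, feed or seawater. Accept the cartridge only if the feed kills and the permeate does not. If the permeate kills, refilter or try 300 kDa. Survival still cannot guarantee zero virus.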